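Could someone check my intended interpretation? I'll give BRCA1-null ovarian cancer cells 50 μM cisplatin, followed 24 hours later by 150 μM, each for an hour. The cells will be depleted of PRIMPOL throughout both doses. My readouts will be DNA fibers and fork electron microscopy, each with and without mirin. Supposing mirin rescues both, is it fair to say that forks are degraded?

Yes. The case to worry about is pre-dosed BRCA1-null cells that still have the repriming enzyme PRIMPOL. Their fiber tracts stay intact, yet mirin increases their reversed forks, so the microscopy rescue can't establish degradation.

Your cells lack PRIMPOL during both exposures. Without it, the pre-dose no longer protects tracts, and degradation returns to about the level caused by a single dose. That means tracts roughly 30% shorter, with mirin preventing the loss.

Carry on with your design, including the routine blot for depletion. For fibers, pulse with 20 μM IdU for 20 minutes, then add 200 μM CldU together with the second cisplatin dose for 1 hour. Measure the IdU length of at least 150–200 two-color fibers in each condition. For microscopy, 50 μM mirin for 4 hours is a suitable schedule, with that second dose occupying the final hour. Keep treatments matched between the assays.

The double rescue you describe is exactly the evidence that the standard interpretation needs, so report it as MRE11-dependent fork degradation.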